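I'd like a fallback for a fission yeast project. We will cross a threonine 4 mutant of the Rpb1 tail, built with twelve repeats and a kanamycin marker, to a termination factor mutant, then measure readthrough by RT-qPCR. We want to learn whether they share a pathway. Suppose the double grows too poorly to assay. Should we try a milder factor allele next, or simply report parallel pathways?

I would first ask what else that cross brings together. Your tail allele bundles a substitution with a large deletion. Cells can often hide the cost of losing part of a structure until other functions are compromised, so a severe combined phenotype needn't belong to the two changes on the label.

With twelve of the usual twenty-nine repeats, poor growth might depend on tail length. Reporting parallel pathways could then be wrong, and a milder factor allele would leave the ambiguity in place. I only suspect this for Rpb1, since the firm example is Spt5 with Prf1.

The next strain to make is a twenty-nine-repeat threonine 4 mutant, synthesized and inserted at the native locus. Truncation is a mutation in its own right and can push an epistatic pair into strong synergy, even where the short control is healthy and the site mutant alone is unaffected by length. Repeat the cross, also crossing the factor mutant to the unsubstituted twelve-repeat strain. Draw pathway conclusions only from growth and readthrough in the full-length double and its matching singles.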